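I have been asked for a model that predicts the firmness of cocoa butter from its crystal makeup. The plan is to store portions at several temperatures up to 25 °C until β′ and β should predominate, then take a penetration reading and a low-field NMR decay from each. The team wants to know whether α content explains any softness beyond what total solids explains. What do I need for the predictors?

My α coefficient will only mean something if the α column does. A Gaussian, one fixed sinc and a liquid term would give acceptable total solids, but in these samples would mislabel roughly a fifth of the signal as α. I could end up attributing softness to an artefact.

So I will collect about 100 µs of free induction decay plus CPMG echoes spanning the liquid decay, and solve only for non-negative amplitudes on fixed grids.

My α grid is exp[−½(t/T)²] at 20 linear steps of T, 11–13 µs. My β/β′ grid is exp[−½(Bt)²]·sin(At)/(At) at 40 linear steps of A, 0.145–0.190 µs⁻¹, with B optimised from around 0.06 µs⁻¹ and then frozen. Three exp(−t/T) grids, each with 100 logarithmic steps, cover extra β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Class sums over the total give my predictors. This removes most of the spurious α but stays semi-quantitative. I will regress on these fractions and require diffraction support before claiming an α effect.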